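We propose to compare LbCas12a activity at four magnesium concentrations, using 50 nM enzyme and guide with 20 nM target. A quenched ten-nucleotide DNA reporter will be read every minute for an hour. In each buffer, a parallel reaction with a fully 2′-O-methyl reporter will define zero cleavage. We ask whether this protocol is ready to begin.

Review: The scale is anchored to a molecule presumed inert because it has been altered. Small alterations commonly lower a rate without abolishing it, and an abundant enzyme can make the remainder count. In yeast, mutating the phosphate grip of the kinase Cdc5 cripples binding in vitro but leaves much of its docking in cells, possibly through the intact binding cleft.

Here, any cutting of the methylated reporter would be defined as zero. Activity would be understated, perhaps unequally among buffers, and the wrong magnesium concentration could win.

LbCas12a can in fact cleave reporters bearing 2′-O-methyl or phosphorothioate throughout, although reports are mixed and the authors should check their own. I recommend locked nucleic acid at all ten positions, because leaving any as DNA risks slow cleavage. Before starting, follow both controls at 200 nM for 90 minutes, with and without target. Divide the target-dependent increase by the increase expected from a fully digested, identically labelled DNA reporter at that concentration. Accept only a control whose fraction stays within noise of zero while plain DNA rises strongly.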